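To learn what a gene does at a synapse, fly physiologists switch it on in larval muscle using a driver called Gal4. For reasons unknown, the driver alone can reduce responses to single transmitter packets. Compare with wild type, and you blame your gene.

Biochemists, meanwhile, add calcium to transporters in negatively charged vesicles to test for regulation. In low salt, even an unregulated transporter can respond, probably because its membrane needs divalent ions. Magnesium would do. In both cases, the control removes more than the property in question.

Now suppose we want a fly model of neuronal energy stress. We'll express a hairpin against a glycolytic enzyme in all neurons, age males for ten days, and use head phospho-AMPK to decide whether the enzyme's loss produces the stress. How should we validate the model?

Again one manipulation brings two things, and against an untreated baseline their effects add up under one name. Making a hairpin is our Gal4, or our divalent charge. Silencing the enzyme is the specific part. We could adopt a model whose apparent stress has nothing to do with glycolysis.

You see, a neuronal hairpin aimed at no fly gene can multiply head phospho-AMPK by two or three, probably by activating RNAi itself. So the physiologists' driver-only control won't suffice, nor will undriven flies or a second hairpin. We need our magnesium. Drive a non-targeting hairpin from the same vector, site and background, with two or three unrelated hairpins. Age and blot them together, and require the knockdown to exceed them clearly.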